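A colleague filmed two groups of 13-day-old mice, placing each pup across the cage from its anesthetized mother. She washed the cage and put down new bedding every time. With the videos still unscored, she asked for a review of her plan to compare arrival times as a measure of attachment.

Check the videos for immobility first. Without familiar bedding, most pups this age may freeze, even within smelling distance of their mother, so slow arrival could reflect fear.

For the next run, cover a standard cage floor evenly with 100 cc of clean corncob mixed with 30 cc of soiled bedding from that pup's home cage. Replace this after cleaning and drying between trials. Because support for the recipe is thin, try it on untreated pups from several litters. If they still freeze, adjust the bedding before extending the trial.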